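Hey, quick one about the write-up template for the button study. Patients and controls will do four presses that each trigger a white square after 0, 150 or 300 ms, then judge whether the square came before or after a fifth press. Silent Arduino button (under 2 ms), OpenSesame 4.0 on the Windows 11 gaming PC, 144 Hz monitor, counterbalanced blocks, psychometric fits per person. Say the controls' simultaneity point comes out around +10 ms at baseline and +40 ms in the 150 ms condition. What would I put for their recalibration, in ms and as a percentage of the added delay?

I'm looking at a difference between two simultaneity points, so I want to know whether anything between finger and screen changes that difference. The button supplies touch and travel as well as a signal, but it is silent, so there is no click to act as a competing time marker, and it feels the same in every block. The Arduino adds under 2 ms. USB transfer, OpenSesame, Windows and the monitor's pixel response add more, perhaps roughly 10 to 40 ms altogether, so the nominal 0 ms condition really contains a small delay.

Would that distort the answer? The same lag sits in both conditions, so if it were 25 ms, I'd be comparing 25 with 175 ms, which is still 150 ms of added delay. Any fixed error in the test square's timing also cancels when I subtract the simultaneity points. To matter, the lag would have to differ between conditions or be large enough to push people into a range where adaptation levels off appreciably. I see no reason for the first, and a few tens of milliseconds is unlikely to do much of the second. It mainly limits how literally I can read the absolute +10 ms.

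The monitor also rounds presentation to frames of about 6.9 ms. Even a full frame of error in the added delay would move the percentage by only about one point, so I can set that aside too.

Taking positive values to mean that the square follows the press, I'd put 40 − 10 = 30 ms of recalibration, and 30/150 = 20% of the added delay. For the template, I'd write: "Controls' point of subjective simultaneity shifted by 30 ms towards the adapted delay, from +10 ms at baseline to +40 ms, corresponding to 20% of the 150 ms added delay."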